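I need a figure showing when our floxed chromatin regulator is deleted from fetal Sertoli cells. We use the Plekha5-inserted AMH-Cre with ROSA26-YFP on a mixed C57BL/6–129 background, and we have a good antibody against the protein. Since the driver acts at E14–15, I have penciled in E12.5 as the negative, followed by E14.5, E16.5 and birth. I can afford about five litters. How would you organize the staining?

Shift the series earlier. E14–15 is an upper bound, and this driver can label essentially all Sertoli cells by E12.5, with protein loss following about a day later.

1. Stain E12.5 first. If labeling is complete, collect E11.5 and sex those embryos by PCR.
2. Collect E13.5, and add E14.5 if protein persists. Skip birth, because recombined cells may have died by then.
3. Include Cre-positive reporter embryos with wild-type target alleles.
4. Identify Sertoli cells by GATA4 or WT1 and, once cords form, position. Exclude the PAX8-positive rete testis.
5. Per embryo, calculate the YFP-positive fraction of Sertoli cells and the protein-negative fraction of YFP-positive cells. Use neighboring cells that express the protein as a staining control.
6. Confirm excision by PCR on sorted fetal YFP-positive cells. Lingering protein alone does not mean failure.

Report each transition as an interval. If E11.5 is fully labeled, write "by E11.5." The early timing comes from one colony and one target, and other labs' findings are mixed, so verify both your baseline and your lag.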